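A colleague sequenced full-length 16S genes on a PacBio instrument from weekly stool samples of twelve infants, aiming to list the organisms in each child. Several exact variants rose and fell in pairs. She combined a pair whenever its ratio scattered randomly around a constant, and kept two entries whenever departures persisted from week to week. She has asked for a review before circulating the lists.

Search both sequences of every pair against whole genomes before accepting these lists. Classify them with a curated gut reference, collect genomes of the assigned taxa and close relatives, and use BLAST to record each variant's best full-length match in each genome.

Combine a tightly covarying pair when one genome contains both exactly, at separate loci. Retain two entries when each matches its own taxon and misses the other's by well beyond the divergence among copies there, usually about 1% or less. Close pairs never found together stay unresolved, with totals given both ways, because assemblies can collapse copies and the infant's strain may be unsequenced.

Her ratios are useful for finding candidates, provided the correlation holds in counts and proportions. However, cross-feeding species can keep a steady ratio, while copies within cells can drift as strains with different copy proportions replace one another. Longer reads remove neither problem, so either kind of decision could be reversed.

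The genome check has no established error rate. Compare merged pairs' read ratios with their copy ratios, and sequence isolates for critical cases.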